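A few extra days in tiny assay wells leave Arabidopsis seedlings with weaker, later daily rhythms when they are finally recorded in darkness. I would have assumed that the wait helped them settle. The cause is unknown, and could involve either confinement or age.

I have also been reading about Acinetobacter. Starters grown still give much more biofilm on glass than shaken starters diluted to the same density, probably because signals between cells build up. What I take from both is that making conditions equal today doesn't cancel how an organism was kept yesterday.

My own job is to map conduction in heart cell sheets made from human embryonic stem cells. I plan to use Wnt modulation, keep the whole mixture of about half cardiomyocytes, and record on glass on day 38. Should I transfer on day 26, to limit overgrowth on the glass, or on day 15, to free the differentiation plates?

The recording would be identical, but the stay before transfer would differ by eleven days. My differentiation plate is the seedlings' well or the bacteria's starter, and rebuilding a sheet is the later performance, though I can't claim a common mechanism. Unpurified iPSC-derived cardiomyocytes tend to form poorly linked clusters if moved after about day 20, for reasons unknown. If mine do too, I could wrongly write this line off as a poor conductor.

For embryonic lines that is only a suspicion, but I will treat age at dissociation as its own variable. I'll provisionally choose day 15, within the days 12–18 that suit iPSC cultures, and do all further ageing on glass. To check, I'll split one batch, replate on days 14, 18 and 24, and map everything on day 38, so each gets over 10 days to recover. If the limit applies, the day 24 sheets should show broken wavefronts at 100 bpm.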